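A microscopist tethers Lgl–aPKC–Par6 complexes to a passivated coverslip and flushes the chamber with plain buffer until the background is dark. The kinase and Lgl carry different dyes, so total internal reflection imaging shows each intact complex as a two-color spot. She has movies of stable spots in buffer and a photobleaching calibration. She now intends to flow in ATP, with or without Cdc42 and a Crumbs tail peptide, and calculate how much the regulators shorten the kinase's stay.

The telling detail is the flush with plain buffer, which leaves nothing to refill the kinase's nucleotide pocket. Isolated complexes mostly behave as empty, whereas the stalled cellular complex probably holds ADP.

Consider the proposed route to release: ADP leaves, ATP binds, and further phosphorylation frees the kinase. The regulators appear to accelerate the first step. Let e be the fraction of releasable complexes that start empty. Their surviving fraction is approximately

S(t) = e·exp(−k_fast·t) + (1 − e)·exp(−k_slow·t).

The regulation of interest lies in k_slow. After isolation, e is large, so ATP alone should clear most spots within a few minutes, leaving little for regulators to change. Faster imaging would only resolve the wrong step. The remedy is to drive e toward zero with Mg-ADP.

1. Fill the chamber with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2 at 16 °C. A 10–15 minute soak, with ADP retained afterward, is a starting guess to verify.
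2. Record time zero. Introduce 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide together with 100 µM ATP. Avoid prolonged warm exposure to regulators beforehand, which itself dislodges kinase.
3. Image for 15 minutes at 16 °C. Count kinase spots per Lgl spot, correct for bleaching, and normalize to the starting value.
4. With the fast term suppressed and an unreleased fraction P allowed, the model becomes F(t) = P + (1 − P)exp(−kt). Its initial rate of loss is k(1 − P). Compare that with ATP alone, using early slopes for shallow curves.

Pocket occupancy has been inferred rather than measured, so test the premise in paired chambers. ADP should largely abolish the rapid loss with ATP alone, and both regulators should restore release. A lingering fast phase calls for longer loading or more ADP. Finish with controls omitting ATP, omitting each regulator, and substituting AMP-PNP, which cannot support phosphorylation.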